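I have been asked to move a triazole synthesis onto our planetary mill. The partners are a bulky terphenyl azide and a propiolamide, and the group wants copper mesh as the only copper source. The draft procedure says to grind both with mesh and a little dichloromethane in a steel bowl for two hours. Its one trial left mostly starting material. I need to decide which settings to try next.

Before changing the speed, I will add sodium ascorbate and mill for longer. A reductant seems pointless beside copper metal, which must be oxidized to reach Cu(I), yet with bulky partners it can roughly triple the early yield. Continuing to 6–8 h can double that again. It may release Cu(I) from surface oxides and keep it reduced, though that is unproven.

First I must check the azide's thermal and impact stability and remove residual sodium azide, which forms explosives with copper or dichloromethane. I will rinse the mesh with 1 M HCl, water and acetone, then dry it. The charge will be alkyne, 1.5 equiv azide, 1.0 equiv ascorbate, mesh at eight times the alkyne's mass, and 0.23 µL dichloromethane per milligram of solids, mesh included.

The evidence covers very few substrates, and the usual 30 Hz does not translate directly to planetary speed. I will therefore run milligram charges with and without ascorbate, measure conversion by NMR against an internal standard at 3, 6 and 8 h, and continue while it rises.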